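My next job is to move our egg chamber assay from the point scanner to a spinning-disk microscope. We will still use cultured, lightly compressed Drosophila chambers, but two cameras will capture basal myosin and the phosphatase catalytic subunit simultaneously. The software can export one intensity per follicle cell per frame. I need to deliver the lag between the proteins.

Changing cameras will not change what averaging does. Across a whole basal surface, this subunit reads as nearly constant, even while it pulses at the myosin patch about a minute behind myosin. I therefore need a second export, from a small medial square on that patch, kept in register with the cell. I will bleach-correct and normalize both channels, then plot the square's traces against the per-cell values. The lag I deliver will be the shift that best correlates phosphatase with myosin inside the square.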